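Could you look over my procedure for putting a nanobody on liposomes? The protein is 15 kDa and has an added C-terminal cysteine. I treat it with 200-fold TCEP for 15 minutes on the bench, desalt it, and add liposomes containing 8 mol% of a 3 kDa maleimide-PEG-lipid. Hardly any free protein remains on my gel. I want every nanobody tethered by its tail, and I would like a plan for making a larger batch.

First, cut the TCEP treatment to 5 minutes at room temperature, or do the 15 minutes on ice, and spin-desalt immediately. Your present treatment can open the nanobody's internal disulfide even though it is buried. That leaves three thiols for a crowded maleimide surface to capture, and free protein disappears whether one reacts or all three do.

Next, change the liposomes to 4 mol% maleimide-PEG-lipid plus 4 mol% methoxy-PEG-lipid. Couple at pH 7.4 for 2 hours at room temperature and overnight at 4 °C, then quench with 100-fold cysteine over maleimide.

Before scaling up, run undialyzed samples from the old and new procedures on SDS-PAGE beside free nanobody. Subtract the protein's mass from each conjugate's mass and divide by 3 kDa. One anchor puts your product near 18 kDa, and three put it near 24 kDa. Choose conditions that leave little free protein and put most conjugate at 18 kDa.

These starting values rest on gels of a single nanobody, so the pilot matters. Finish by testing receptor-positive and receptor-negative cells, including competition with free nanobody.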